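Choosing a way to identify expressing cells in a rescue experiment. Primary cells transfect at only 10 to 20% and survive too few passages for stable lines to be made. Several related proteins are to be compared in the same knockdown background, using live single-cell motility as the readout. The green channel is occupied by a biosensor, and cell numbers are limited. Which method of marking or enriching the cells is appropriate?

I'd express each protein untagged, with an IRES-driven nuclear mScarlet or mCherry, and identify red cells at the microscope. This avoids sorting losses and fusions that could impair the proteins unequally, and red nuclei simplify tracking.

1. Put all the siRNA-resistant cDNAs in one backbone, including marker-only and original-protein controls.
2. Image 24 to 48 hours after transfection, aiming for 30 to 50 red cells per condition in each of three preparations.
3. Compare cells of similar red intensity, using nonred neighbors as internal knockdown controls, and check expression by immunostaining afterward.

If the IRES signal is too dim, P2A is brighter but leaves extra residues on your protein. Cotransfecting a red marker at 1:4 is quickest with existing plasmids. If those encode fusions, repeat any failed rescue untagged, since a tag can let a protein rescue its own knockdown yet stop it replacing a relative. If positives are too scarce, try lentivirus without selection.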